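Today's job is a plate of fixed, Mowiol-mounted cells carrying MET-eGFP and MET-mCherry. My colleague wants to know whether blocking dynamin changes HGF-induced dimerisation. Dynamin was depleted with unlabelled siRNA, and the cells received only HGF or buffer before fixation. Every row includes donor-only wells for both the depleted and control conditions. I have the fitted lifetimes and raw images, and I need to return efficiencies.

Most people would start with E = 1 − τDA/τD, using the lifetimes with and without acceptor. Is there any reason for me not to?

That calculation fails when a treatment contributes photons. Dynasore can do so, lingering through fixation and washes, lighting up the mountant and making eGFP appear to decay in around 0.7 ns instead of 2. Even a matched reference is then unreliable, because the drug's share of the light differs between cells. With dynasore, I would want drug blanks first and acceptor anisotropy as a cross-check.

Here, though, dynamin was removed with unlabelled siRNA. No inhibitor went onto the plate, so there is no drug decay to find or correct, and the ordinary calculation is appropriate.

I will take τD from the corresponding donor-only wells in each row, since baselines can shift across a plate. Then I will calculate E per well and compare the HGF-induced change between depleted and control cells. After confirming in the images that MET internalisation was blocked, I can send the efficiencies.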